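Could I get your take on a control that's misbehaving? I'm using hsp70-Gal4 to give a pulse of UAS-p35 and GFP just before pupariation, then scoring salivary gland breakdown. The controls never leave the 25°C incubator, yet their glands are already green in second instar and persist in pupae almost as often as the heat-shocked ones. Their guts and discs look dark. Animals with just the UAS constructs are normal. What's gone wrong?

Your driver is on without heat shock. GawB-derived hsp70-Gal4 is active in salivary glands throughout larval life, possibly through a gland enhancer in the vector, so check your construct. Your controls are making enough p35 to block breakdown. The dark guts and discs argue against accidental heating.

- If you can do without a pulse, Sgs3-Gal4 is simplest and starts in mid third instar.
- For timing, add tub-Gal80ts, rear at 18°C and shift to 29°C about a day before pupariation. At 30°C or above, you risk inducing Gal4 everywhere. A brief shock alone won't relieve Gal80 for long enough. Check that unshifted glands stay dark.
- Rearing your current cross at 18°C is a quick test, but will probably only weaken the expression.

Use driver plus UAS-GFP as your negative control, with identical temperature treatment, and stage from head eversion because temperature changes the timing of breakdown.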